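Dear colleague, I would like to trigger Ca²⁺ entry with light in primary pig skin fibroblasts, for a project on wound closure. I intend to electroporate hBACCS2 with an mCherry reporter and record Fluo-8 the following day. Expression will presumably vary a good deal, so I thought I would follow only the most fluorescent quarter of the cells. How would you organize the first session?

Record the whole brightness range before choosing a quarter. This actuator depends on the cell's own Orai channels, and more of it does not always give more Ca²⁺. In transiently transfected HIT-T15 β-cells, brighter cells respond less and usable Orai is limiting. Supplying the channel gets many of them responding across expression levels. The relationship in pig fibroblasts is open, so let your first session measure it.

1. Load 2.5 μM Fluo-8/AM in the dark, 24–36 h after electroporation.
2. Illuminate and record at 488 nm and 0.2 Hz in room-temperature Ringer's solution with 2 mM CaCl₂.
3. Count and remove cells with high resting Ca²⁺ or off-scale signals, keeping nonresponders.
4. Plot each cell's ΔF/F at 100 s against its mCherry intensity.

A downward trend is your cue to compare with hBACCS2-IRES-ORAI1-IRES-mCherry, which pairs the actuator with its matching human channel. My working guess is that your present plasmid will do, since it suffices in most HEK293T cells, COS-7 cells and hippocampal neurons. Start with it, and take the best-responding expression range into the wound experiments.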